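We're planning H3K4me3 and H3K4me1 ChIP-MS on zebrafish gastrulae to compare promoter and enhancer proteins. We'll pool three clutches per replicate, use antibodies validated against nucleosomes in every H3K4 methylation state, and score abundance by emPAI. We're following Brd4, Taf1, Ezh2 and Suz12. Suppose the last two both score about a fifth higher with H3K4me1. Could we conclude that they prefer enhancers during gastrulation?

Most people would first ask whether the antibodies confuse the methylation states, but your nucleosome validation covers that.

My concern is the step from carrying a label to belonging to a class. A rule that separates two familiar groups can fail in a state where their signals meet. In one mouse reporter line, brightness distinguishes neutrophils from monocytes in health, yet the two overlap in Listeria-infected spleen, and the usual cutoff mislabels them.

For you, the troublesome state is repression. Active promoters are rich in H3K4me3, but the long stretches around repressed ones can be equally poor in both marks. Ezh2 and Suz12, as PRC2 subunits, cover such stretches. In mouse embryonic stem cells they edge toward H3K4me1 despite binding promoters. I suspect that fish could do likewise, in which case you would announce an enhancer preference that doesn't exist.

So that result would not be enough. Your pulldowns tell you which marks accompany a protein over its full extent, and a near tie is what promoter-centred Polycomb could well produce. Report the ratios and flag every PRC1 and PRC2 subunit as unreliable, even when they agree. Before claiming enhancers, obtain stage-matched Ezh2 ChIP-seq, correlate its binned signal with each mark, and examine whole domains with several kilobases on either side.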